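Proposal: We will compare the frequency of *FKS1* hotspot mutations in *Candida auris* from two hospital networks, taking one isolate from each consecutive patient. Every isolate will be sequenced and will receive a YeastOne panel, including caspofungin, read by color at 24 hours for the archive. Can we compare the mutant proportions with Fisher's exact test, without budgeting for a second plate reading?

Review: A comparison of proportions depends on how cases are classified, and a metabolic signal can misclassify cells that are inhibited but still active. Here, some wild types may well turn the caspofungin row entirely pink. If that color defined a mutant, or decided what was sequenced, it could distort your result. You would then need to read those rows by growth and consult the other echinocandins.

However, you will sequence every isolate, and the sequence alone supplies the outcome. A wild type with a pink row still enters the table as a wild type, so no plate reading can move either proportion.

Proceed without a second reading. Tabulate mutant and wild-type counts by network, apply Fisher's exact test, and report both proportions with confidence intervals.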